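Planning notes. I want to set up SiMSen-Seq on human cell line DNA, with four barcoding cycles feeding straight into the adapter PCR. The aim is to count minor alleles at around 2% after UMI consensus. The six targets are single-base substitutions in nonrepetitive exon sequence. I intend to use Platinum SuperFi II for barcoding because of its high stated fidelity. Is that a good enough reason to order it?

I should match the enzyme to the error that could imitate my signal. A false minor allele here would be a wrong base that survives consensus, and the rate of putting in wrong bases is exactly what fidelity describes.

There is a version of this job where that reasoning would let me down. If I were sequencing human tetranucleotide repeats with the same workflow, I would worry about strand slippage, which produces reads one repeat short. Barcoding with SuperFi II in its buffer gives about twice as many of those as Phusion Hot Start II in its own, and the ratio remains on average after consensus. For that panel I would start with Phusion and choose by measured stutter and repeat read yield.

But my six targets lie in nonrepetitive sequence, and I am not calling repeat lengths. Whatever causes the stutter difference, it gives me no reason to switch, and both products do well on consensus base substitutions. I will order SuperFi II and run the panel with my usual wild-type and positive controls.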